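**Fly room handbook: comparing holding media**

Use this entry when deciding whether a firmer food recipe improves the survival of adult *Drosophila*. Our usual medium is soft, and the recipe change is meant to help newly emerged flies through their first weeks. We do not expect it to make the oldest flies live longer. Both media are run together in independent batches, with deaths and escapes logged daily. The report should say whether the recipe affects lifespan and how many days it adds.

1. **Check the timing in a pilot.** Calculate daily mortality as −ln(1 − deaths/number at risk) and plot it against age on a log scale. Parallel lines mean proportional hazards, while lines that separate and then converge suggest an early effect. This procedure draws on limited experience with nematode diets, so the pattern needs checking in flies.

2. **Fix the primary test before the main experiment.** For an early effect, specify the generalized Wilcoxon test for censored data. This is the most consequential step. The customary logrank test weights all death times equally, so late deaths can dilute an early benefit, or cancel it if the death rates reverse. Choose logrank if the pilot suggests a proportional or late effect.

3. **Compare media within batches.** This keeps batch variation out of the comparison. Code escapes as censored, and use R's survival package:

   `survdiff(Surv(day, dead) ~ medium + strata(batch), data = flies, rho = 1)`

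   Setting `rho = 1` weights observed minus expected deaths by pooled survival, so early deaths count most. With several recipes, compare each with the usual medium and correct for multiple comparisons.

4. **Report logrank alongside it.** Use `rho = 0`. Showing both lets readers see how much the weighting matters, whereas picking the smaller p-value inflates false positives.

5. **Estimate the gain directly.** Give the difference in Kaplan-Meier mean lifespan with its confidence interval, plus the ages at 75% mortality. A hazard ratio averages over ages, and neither it nor a large logrank p-value shows that the gain is small.

6. **Repeat the mortality plot.** Average across batches, ideally five or more, and inspect each separately, because a real early effect should recur. Describe it as reduced early mortality, since it does not establish slower aging.

7. **Revisit earlier negative results.** Before calling media interchangeable on logrank alone, run these analyses. Label the added test post hoc and confirm it in a fresh batch, because it was chosen after seeing the data.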